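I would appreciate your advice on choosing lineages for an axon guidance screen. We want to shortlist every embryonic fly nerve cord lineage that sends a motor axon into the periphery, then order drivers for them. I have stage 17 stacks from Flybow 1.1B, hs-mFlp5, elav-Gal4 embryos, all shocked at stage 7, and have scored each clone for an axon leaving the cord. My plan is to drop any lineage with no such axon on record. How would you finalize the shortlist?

Do not drop anything yet, because your labeling can hide motor neurons in two ways. Recombination appears to take place after neuroblast delamination, so a stage 7 shock poorly samples late lineages. It also often follows the first division, which excludes first-born neurons. Both aCC from NB1-1 and RP2 from NB4-2 are first-born motor neurons, and you should expect them to be largely absent from those clones.

I would proceed as follows.

1. Count your existing clones by lineage. Look particularly for shortages of NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4.
2. Add a separate cohort shocked only at stage 11, about 6–7 hours after laying, using one-hour collections at 25°C. This will do the most to close the gaps.
3. Keep a cohort shocked at stages 5–8, about 2.5–3.5 hours, for early lineages. A late shock would omit still more of their progeny.
4. For either cohort, immerse sealed agar plates at 37°C for 28 minutes, tuning the time to obtain separable clones.
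5. Restrain further recombination by cooling. Early embryos need 16–18 hours at 14.5°C and then 5.5 hours at 25°C. Late embryos need 20 hours at 14.5°C and then 2 hours at 25°C. The warm period improves the signal.
6. Take live stacks at stages 16–17. Locate clusters against the default GFP, and assign them by position and whatever axons are present, without requiring the textbook motor projection.
7. Check every lineage against its dye-labeled reference. Shortlist it if either source shows a motor axon, and note which cells your clones omit.

The timing of recombination is an inference, and these windows will not necessarily deliver everything, particularly NB5-5. Let your running tally guide you, moving the shock toward the delamination time of any scarce lineage. Mark unsampled lineages as unresolved. If an exclusion remains doubtful, settle it by labeling single neuroectodermal cells with DiI before ordering drivers.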